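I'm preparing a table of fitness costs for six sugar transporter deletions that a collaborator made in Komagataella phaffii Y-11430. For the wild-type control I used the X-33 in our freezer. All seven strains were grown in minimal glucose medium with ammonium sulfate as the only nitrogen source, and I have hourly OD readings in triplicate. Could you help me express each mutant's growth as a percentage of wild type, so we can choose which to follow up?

Replace the control before calculating percentages. Whatever the catalogue says, X-33 has a weakened His4 (C557G), plus over 70 other mutations from GS115, and it grows slowly in histidine-free medium like yours. Dividing by its rate could make costly deletions look harmless.

Regrow the mutants beside their parent, Y-11430 (CBS7435), take each µ from the exponential slope of ln(OD) over time, and calculate 100 × µ(mutant)/µ(parent). Should you also want X-33's own maximum, supply histidine in both preculture and test culture, starting at 40 mg/L. Its other mutations would still make it an unsuitable control.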